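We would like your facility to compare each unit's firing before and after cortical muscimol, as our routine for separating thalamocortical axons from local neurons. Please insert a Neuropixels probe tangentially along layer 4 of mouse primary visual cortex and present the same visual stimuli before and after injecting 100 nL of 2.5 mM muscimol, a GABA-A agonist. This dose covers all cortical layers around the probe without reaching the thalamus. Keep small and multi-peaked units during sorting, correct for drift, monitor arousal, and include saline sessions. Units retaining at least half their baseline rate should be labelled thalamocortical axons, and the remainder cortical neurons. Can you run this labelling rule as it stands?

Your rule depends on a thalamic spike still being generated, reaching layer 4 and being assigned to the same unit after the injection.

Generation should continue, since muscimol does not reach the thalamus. Your threshold asks for more than continued firing, however, so we need to know whether a drug-free thalamus guarantees half the original rate. It does not. Your dose silences layer 6, which feeds back to the very relay cells we would record, and it also bathes their terminals. Saline sessions reproduce neither effect.

Because that feedback both excites and inhibits, we could not predict the direction or size of the change from anatomy. A small amount of experimental data supplies the warning that these axons can lose around 80% of their firing after cortical muscimol, while local neurons lose nearly all of theirs. Not every laboratory finds this, and the cause is unresolved. Where it happens, a typical axon would fail your test and be labelled cortical, however well we tracked it.

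We would therefore keep your recording protocol and drop the 50% rule. We would label units as putative thalamocortical axons when they combine residual firing among almost silent neighbours with an axonal waveform, meaning a fast spike and a slow, widespread second peak. Silenced units with somatic waveforms would be cortical, and ambiguous ones would stay unlabelled. To see how axons behave on our rig, we would add thalamic tetrodotoxin at the end of pilot sessions and check that it abolishes the candidates' remaining spikes.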